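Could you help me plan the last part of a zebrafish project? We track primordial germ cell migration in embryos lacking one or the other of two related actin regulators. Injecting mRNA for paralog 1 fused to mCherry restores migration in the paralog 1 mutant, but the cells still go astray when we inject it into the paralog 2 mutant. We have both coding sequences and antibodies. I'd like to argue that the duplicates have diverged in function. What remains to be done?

Your priority is to inject untagged paralog 1 into the paralog 2 mutant, because that could reverse your conclusion. mCherry may reduce activity or obstruct a binding partner in a way that matters only when the protein stands in for its relative. Even perfect rescue of its own mutant would miss this.

1. Prepare untagged mRNAs for both paralogs with matching untranslated regions, and label the germ cells with a separate fluorescent protein.
2. Give each mutant marker alone, paralog 1, paralog 2 or your fusion. Include wild-type embryos.
3. Compare protein levels by immunoblot, since unequal doses can mimic tag interference.
4. Score migration against both marker-only mutants and wild type.

Rescue by untagged paralog 1 means it can substitute at that dose. You can argue for divergence if it is adequately expressed and corrects its own mutant, yet fails where paralog 2 succeeds. Decide the reverse direction and other phenotypes separately.

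Support for this precaution comes from limited cell culture work, so only your side-by-side injections will show whether it matters in these fish.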